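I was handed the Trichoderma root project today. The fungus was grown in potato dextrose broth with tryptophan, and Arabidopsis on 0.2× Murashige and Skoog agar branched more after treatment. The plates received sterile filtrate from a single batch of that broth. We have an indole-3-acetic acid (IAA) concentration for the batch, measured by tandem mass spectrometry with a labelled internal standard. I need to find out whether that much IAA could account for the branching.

Can I use the broth figure? It would mislead me if live fungus had to make IAA on dilute plant medium, where even known producers may yield none detectable. But these seedlings received the very filtrate that was measured, with no living fungus, and the compound's identity is secure.

I will go straight to a matched dose. I'll multiply the filtrate concentration by its volume fraction in the agar, then compare that dose of pure IAA in uninoculated broth with the filtrate and with uninoculated broth alone, matching tryptophan supplements and solvent.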